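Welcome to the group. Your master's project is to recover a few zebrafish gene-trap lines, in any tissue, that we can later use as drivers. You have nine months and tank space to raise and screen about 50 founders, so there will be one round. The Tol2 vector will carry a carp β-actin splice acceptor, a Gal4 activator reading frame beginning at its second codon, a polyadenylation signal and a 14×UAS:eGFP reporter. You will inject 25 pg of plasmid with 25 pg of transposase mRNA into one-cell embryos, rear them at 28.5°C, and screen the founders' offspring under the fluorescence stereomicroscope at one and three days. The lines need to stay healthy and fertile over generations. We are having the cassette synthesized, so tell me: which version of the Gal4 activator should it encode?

The tempting choice is an attenuated activator such as Gal4FF, because full Gal4-VP16 can be toxic when abundant and you need healthy lines. Whether that applies depends on how much working protein this cassette will make.

The injected plasmid may give some transient expression, but without its own promoter or start codon it should make little activator, so founder toxicity isn't my main worry. After integration, the cassette has to lie within an expressed gene, in the right orientation, and capture its splicing. Because Gal4 begins at its second codon, it must also join the upstream coding sequence in frame. Only a small share of insertions will pass all those steps.

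What they then produce is a fusion protein, made at the host gene's level and carrying a piece of the host protein. That piece may destabilize it, send it into the secretory pathway or hold it in the cytoplasm. No activator will rescue every such fusion, but where only a little reaches the nucleus, potency could decide whether you see anything. The 14 UAS repeats amplify the signal, yet a weak activator may still leave it below what a stereomicroscope shows. Good results with attenuated versions in enhancer traps, which supply their own start codon, needn't carry over.

Toxicity remains possible in strongly expressed traps, and the repetitive UAS can become silenced over generations, though weakening Gal4 wouldn't prevent that. The deciding point is that you can discard an unhealthy line, whereas you can't recover one you never saw. With about 50 founders, one round and any tissue acceptable, too few visible traps is the greater risk.

Have it encode Gal4-VP16, the Gal4 DNA-binding domain with the full-strength VP16 activation domain. Keep the lines as outcrossed heterozygotes, choosing those that grow and breed normally. I'm fairly confident in this choice, although I can't promise a particular yield.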